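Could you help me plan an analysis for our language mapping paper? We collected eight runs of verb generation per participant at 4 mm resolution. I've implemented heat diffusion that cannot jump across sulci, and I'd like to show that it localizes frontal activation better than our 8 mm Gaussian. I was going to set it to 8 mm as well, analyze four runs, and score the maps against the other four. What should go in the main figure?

Human cortex is only about 2 to 4 mm thick, so on your grid it is essentially a sheet. An 8 mm kernel ideally pools nine voxels there, against 27 in open volume, leaving about 1.7 times the noise standard deviation. Your planned comparison changes smoothing strength along with anatomy, and the figure needs to separate them.

Start by running both methods at 3, 6, 8 and 12 mm, and keep an unsmoothed analysis as your baseline.

Next, put repeated draws of unit-variance white noise through every setting, using each participant's graph and any interpolation. Record the gray matter median of N = 1/output variance. Add narrower Gaussians that reproduce each diffusion setting's N. This matching is theoretical, so confirm that it roughly equalizes residual variance in your language runs.

Then draw Dice, correlation and absolute error with N on the horizontal axis. Overlapping curves mean that averaging suffices as an explanation. Better diffusion scores at the same N support your anatomical claim, but call it an improvement only where they also surpass the baseline.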